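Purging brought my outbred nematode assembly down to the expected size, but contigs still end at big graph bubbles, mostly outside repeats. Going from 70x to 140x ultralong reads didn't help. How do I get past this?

Those bubbles are most likely real haplotypes too divergent to collapse, which is common in outbred nematodes. Purging removes the spare copy but doesn't join across the break, and more depth just supports both paths better. I'd stop sequencing and either reassemble without the spare haplotype's reads, which removes forks, or assemble the haplotypes separately.

First, align the two arms of several bubbles and check their depth. Two arms at about half depth with largely the same genes indicate alleles. Three or more paths at uneven depths suggest multiple haplotypes from pooled worms. Full depth on both suggests paralogues, which you should keep.

For one mosaic reference from two haplotypes, align reads to the unpurged assembly (LAST with last-split), discard only those assigned to purge_dups haplotigs and rerun Flye. Repeat until none are flagged, resetting cutoffs each round because filtered regions drop to half depth. Polish the round that best balances N50 and BUSCO duplication without losing completeness, not necessarily the last. The gain in nematodes is uncertain, so compare with your purged assembly.

To separate two haplotypes with R10.4.1 reads, run hifiasm with --ont on the longest good 60x or so, or use HERRO correction followed by Verkko. Take the primary assembly if you just need one contiguous reference, or add Hi-C or parental reads for long-range phasing. With older reads, try Flye with --keep-haplotypes and map the ultralong reads to the graph with GraphAligner to choose supported paths.

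If you pooled worms, reducing diversity will help most. Use a single worm (amplified HiFi if it's tiny), the offspring of one pair, or around ten generations of sib mating if they tolerate it. Failing that, scaffold the purged contigs with Hi-C and fill gaps with your ultralong reads.

Keep the alternate haplotypes, because these regions can carry genes missing from the primary.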